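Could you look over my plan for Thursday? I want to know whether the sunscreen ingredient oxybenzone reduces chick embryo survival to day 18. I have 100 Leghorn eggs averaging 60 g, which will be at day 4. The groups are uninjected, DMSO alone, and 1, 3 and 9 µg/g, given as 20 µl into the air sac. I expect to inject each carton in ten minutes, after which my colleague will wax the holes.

Change the carton routine, because it leaves dosed eggs standing blunt end up. Even a few minutes like that reportedly raises mortality, probably because the embryo floats directly under the DMSO. You could lose controls and mistake uneven waiting for an oxybenzone effect.

1. Beforehand, make solutions of 3, 9 and 27 µg/µl, from dose × 60 g ÷ 20 µl. Candle, label and randomise the eggs, mixing groups throughout the running order, and melt the wax.
2. Disinfect and drill one egg, then deliver onto the inner membrane without puncturing it.
3. Have your colleague seal it and put it on its side within seconds. Do not pick up another until it is down.
4. Incubate horizontally in random positions at 37.5°C and 60% humidity, turning every six hours. Allow no upright soaking period.

The size of the upright penalty is unconfirmed, so rehearse with spare DMSO and uninjected eggs. If solvent losses greatly exceed a tenth, examine your timing and membrane damage. Should oxybenzone appear harmless, measure tissue levels at each dose before believing it.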